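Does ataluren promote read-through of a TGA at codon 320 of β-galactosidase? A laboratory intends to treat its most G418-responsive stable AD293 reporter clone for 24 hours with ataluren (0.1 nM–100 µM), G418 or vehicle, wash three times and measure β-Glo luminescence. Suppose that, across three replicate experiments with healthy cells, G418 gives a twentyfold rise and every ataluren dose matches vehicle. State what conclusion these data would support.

The data would support the conclusion that ataluren produces no detectable read-through of this TGA in these cells over 24 hours, from 0.1 nM to 100 µM.

The twentyfold response to G418 shows that the transcript is available, that the stop codon can be suppressed and that read-through yields active enzyme. Might the reporter still be too insensitive for a weaker drug? A compound with only a tenth of the G418 effect would give roughly a threefold signal, and one with a twentieth would roughly double it. Either should be evident across three experiments, so any missed activity would be a very small fraction of that of G418.

The doses span six orders of magnitude, making a missed active range unlikely, and healthy cells argue against masking by toxicity. The three washes also limit ataluren carry-over into the luciferase-coupled β-Glo reaction.

This is a well-controlled negative result for the codon 320 reporter, in which G418 is effective and ataluren is not.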